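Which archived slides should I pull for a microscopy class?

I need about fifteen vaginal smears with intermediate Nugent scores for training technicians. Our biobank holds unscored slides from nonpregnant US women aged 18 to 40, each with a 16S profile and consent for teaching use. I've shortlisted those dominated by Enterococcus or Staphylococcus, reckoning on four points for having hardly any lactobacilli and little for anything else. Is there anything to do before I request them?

Change the shortlist, because those two communities most often score 0–3. Your sum assumes that few Lactobacillus reads mean no rods on the slide. Just one to four Lactobacillus-like rods per field give a total of 2 when other scored shapes are absent, although nobody has established that this explains the low scores.

Choose using paired results instead. Match your taxon names to VALENCIA's reference profiles, then give each sample the subtype with the highest θ = Σpq / (Σp² + Σq² − Σpq), where p and q are the sample and reference proportions. Inspect doubtful matches, and keep the Enterococcus (IV-C2) and Staphylococcus (IV-C4) groups apart from the rest of IV-C.

Have an experienced reader score a pilot batch from several subtypes without seeing the profiles. Tabulate the categories, counting donors as well as slides, and request more from whichever subtypes actually yield 4–6. This check matters because evidence on rare subtypes is sparse. Confirm every teaching slide by microscopy.

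Keep a couple of low-scoring slides from your original shortlist, too. They will show trainees that a low score can occur without Lactobacillus dominance.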